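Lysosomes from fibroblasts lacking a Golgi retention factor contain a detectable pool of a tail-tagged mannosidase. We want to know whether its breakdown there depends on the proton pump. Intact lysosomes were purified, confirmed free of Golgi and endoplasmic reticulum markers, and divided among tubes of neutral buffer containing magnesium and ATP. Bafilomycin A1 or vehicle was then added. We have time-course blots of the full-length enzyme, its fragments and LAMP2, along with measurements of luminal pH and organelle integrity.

**Rationale.** Protection by bafilomycin is ambiguous when living cells are treated for many hours. The drug also neutralizes the Golgi and endosomes, and it can preserve a protein by stalling it before it reaches lysosomes. In this design, the drug was added after purification. Delivery had already happened, and the tubes contain no Golgi in which cargo could be held. The standard comparison of drug with vehicle is therefore appropriate.

**Quantification.** We will use unsaturated exposures to divide full-length mannosidase by LAMP2 in each lane, then express that ratio relative to time zero. Fragments will be measured separately against LAMP2. Rates of loss will be compared within each preparation, with independent preparations serving as replicates.

**Quality checks.** We will confirm that vehicle samples stayed acidic, that bafilomycin raised luminal pH, and that organelles remained equally intact in both conditions.

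**Interpretation.** Slower loss of the full-length band, together with reduced fragment formation, will be taken as evidence that digestion in these lysosomes depends on proton pumping.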